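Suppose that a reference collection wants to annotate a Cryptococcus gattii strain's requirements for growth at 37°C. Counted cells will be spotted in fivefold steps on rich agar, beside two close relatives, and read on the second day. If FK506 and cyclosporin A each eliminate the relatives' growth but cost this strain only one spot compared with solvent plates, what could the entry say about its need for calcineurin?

Unequal inocula might seem the obvious explanation, but the cells are counted before spotting.

The real difficulty is that the second test is exposed to the same failure as the first. Errors then arrive in pairs, and consistency is mistaken for accuracy. In mouse gene targeting, blots and sequencing can both miss a duplicated normal gene, because the untouched chromosome gives each test a normal signal regardless.

Here, growth would look the same whether calcineurin were unnecessary or merely still active. FK506 works through FKBP12 and cyclosporin A through cyclophilin A, but each must build up in the cell and bind enough partner. The relatives establish this only for themselves. An entry claiming just fivefold dependence would probably be too low.

The entry should read "tolerant of both inhibitors; dependence probably greater than their effect suggests". Expect a more severe defect on deletion, although no correction factor exists and the reason for the shortfall is unproven. Measure it with two independent catalytic-subunit mutants per strain, ideally complemented at the native locus, comparing untreated mutants and parents at 24°C and 37°C. Residual mutant growth on agar can understate the requirement yet again. Complete the entry only after triplicate shaken cultures, followed for up to 96 hours, show whether any advantage over the relatives' mutants survives in liquid.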